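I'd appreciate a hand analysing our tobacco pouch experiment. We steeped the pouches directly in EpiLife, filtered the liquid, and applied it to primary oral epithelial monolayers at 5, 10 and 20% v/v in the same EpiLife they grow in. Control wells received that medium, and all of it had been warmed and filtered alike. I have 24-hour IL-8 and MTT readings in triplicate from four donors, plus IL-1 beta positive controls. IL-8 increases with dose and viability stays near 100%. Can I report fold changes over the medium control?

Yes, you can. That comparison becomes misleading when an extract brings artificial saliva into the wells. Even protein-free saliva at 5–20% can raise IL-8 in such monolayers by up to roughly 15-fold without reducing viability, so recipe, percentage and model then have to be chosen from blank responses. You extracted in the cells' own medium and handled the control medium identically. Your control is therefore already the matched blank, and the ordinary analysis applies.

1. Convert ELISA signals to concentrations using each plate's standard curve, and multiply by the dilution factor. Reassay any sample above the curve at a greater dilution.
2. Check that IL-1 beta gave a clear increase in each donor, which confirms that the cells could respond.
3. Average the triplicate wells for each donor and condition. Your number of biological replicates is four, because wells from one donor are not independent.
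4. Within each donor, calculate fold change = IL-8 with extract / IL-8 with medium.
5. Analyse the log concentrations with dose as a factor and donor as a block. Compare each dose with the control using Dunnett's adjustment, and inspect the residuals for obvious problems.
6. Back-transform the differences to obtain geometric mean fold changes with 95% confidence intervals. Plot the individual donors and give absolute concentrations as well.
7. Present MTT as a percentage of the same control beside the cytokine results. State the pouch loading, extraction time and temperature so that others can interpret the doses.

If the increase is consistent across donors and the intervals support it, conclude that the pouch extract raises IL-8 release at doses that leave MTT viability unchanged. Describe it as the effect of a culture-medium extract on monolayers over 24 hours. You have the controls needed for that conclusion and can go ahead with the data in hand.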